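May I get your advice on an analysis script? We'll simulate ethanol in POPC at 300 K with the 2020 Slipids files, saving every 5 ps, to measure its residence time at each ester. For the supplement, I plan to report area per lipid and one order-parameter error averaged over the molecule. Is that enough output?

Both numbers summarize the whole lipid, whereas your result depends on a few atoms bordering a reworked region. Improving a model in one place can damage it nearby, and pooling lets gain and loss cancel. Here better headgroup and glycerol order would mask a worse sn-1 chain, so you might trust similar residence times at esters that the model has made artificially alike.

In POPC, the update raises the sn-1 error about fourfold, splits its C2 and C3 hydrogens and removes the depth difference between the esters, probably because of the backbone refit. Your two numbers barely move.

Have the script print separate NMR errors for headgroup with glycerol, sn-1 and sn-2, any same-carbon splitting above 0.02, and the ester offset with block-averaged uncertainty. Structurally, sn-1 should be deeper. Try it on ethanol-free bilayers with both releases, expecting the original to do better. Effects on residence times are untested, so calculate those with both.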